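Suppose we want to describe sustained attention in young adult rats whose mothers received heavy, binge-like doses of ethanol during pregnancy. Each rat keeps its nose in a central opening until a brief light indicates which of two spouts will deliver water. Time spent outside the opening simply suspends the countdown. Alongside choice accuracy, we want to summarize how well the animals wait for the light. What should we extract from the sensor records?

A rat that leaves early can visit a spout or come straight back. Coming back resumes the countdown, so an interrupted wait can still end as a correct trial. Exposed rats make more of these returns, most evidently during long waits, without clearly making more early spout visits. Counting early visits alone therefore hides the difference.

Divide pre-cue returns without a spout visit by trials, excluding correction trials throughout. Since the count cannot establish inattention or impulsivity, call it hold breaks per trial, and report it beside early visits as its own main outcome.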